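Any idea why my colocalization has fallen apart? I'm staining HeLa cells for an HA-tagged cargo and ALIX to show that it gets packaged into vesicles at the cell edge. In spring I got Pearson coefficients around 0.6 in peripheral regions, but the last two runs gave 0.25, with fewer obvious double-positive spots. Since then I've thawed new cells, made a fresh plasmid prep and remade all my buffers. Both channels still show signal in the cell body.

I'd first suspect changed cargo expression from the new plasmid prep or cells. Too much floods the cell with diffuse signal, while too little leaves peripheral spots undetectable. Compare raw HA intensities with spring's at matched settings. Check the prep on a gel, sequence it, and try 0.25, 0.5, 1 and 2 times your usual DNA amount.

Next is the permeabilization buffer, since stronger detergent can strip peripheral vesicles while sparing cell body signal. Fix in fresh 4% PFA for 15 minutes, wash gently, and compare your detergent with 0.05 to 0.1% saponin, kept in the antibody solutions.

Third, the cells may be making fewer vesicles. Give them three passages after thawing, test for mycoplasma, and match spring's confluence, serum and time after transfection.

To separate these in one run, cross old and new plasmid, if any old remains, with both detergents, and include untransfected cells for HA background. Rescue by old DNA implicates the prep, and rescue by saponin implicates extraction. If neither helps, thaw a vial from spring's stock.

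Before staining anything, reanalyze a spring image alongside a new one using identical region selection, as Pearson is sensitive to noise and included background. Also score the fraction of HA spots containing ALIX, which helps distinguish fewer vesicles from poorer recruitment.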